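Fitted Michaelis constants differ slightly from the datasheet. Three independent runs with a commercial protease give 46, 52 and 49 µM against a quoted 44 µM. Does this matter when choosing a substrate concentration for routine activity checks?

No, this makes no practical difference. Your runs average 49 µM with a standard deviation of 3 µM, about 11% above the quoted value. That is good agreement, since differences in buffer, temperature and substrate stock concentration often shift Km by more. At 250 µM substrate, your value predicts 84% of Vmax and the datasheet's predicts 85%.

I would call Km 50 µM and set up the checks as follows.

1. Use 250 µM substrate, about five times Km. At this concentration, a 10% error in pipetting substrate changes the rate by less than 2%.

2. Choose an enzyme dilution that gives a straight trace for 10 to 20 minutes and consumes less than 10% of the substrate. Confirm once that halving the enzyme halves the rate.

3. Keep the buffer, temperature and any DMSO constant, and run duplicates or triplicates with a no-enzyme blank.

4. Include a freshly thawed reference aliquot of enzyme, so that you can distinguish a weak sample from an assay problem.

If the substrate is expensive, poorly soluble or absorbs enough light to reduce a fluorescent signal, use 50 to 100 µM and pipette it carefully. Internally quenched peptides often need to be lower still, around 10 µM. Working near Km is also better for detecting competitive inhibitors, while checking the supplier's specific activity calls for their exact concentration and conditions.

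Freeze enough substrate aliquots for the whole series, and compare any new lot with the old one before it runs out.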